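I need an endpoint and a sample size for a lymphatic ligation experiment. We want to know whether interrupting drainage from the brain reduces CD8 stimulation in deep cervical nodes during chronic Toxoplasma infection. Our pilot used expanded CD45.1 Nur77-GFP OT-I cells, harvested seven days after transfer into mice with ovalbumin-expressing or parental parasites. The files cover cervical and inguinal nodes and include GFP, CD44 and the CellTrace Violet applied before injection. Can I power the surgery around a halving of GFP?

First establish that your endpoint detects antigen. In expanded cells at day seven, GFP may be no higher with ovalbumin than without it, so even effective ligation could appear useless. Evidence for this is limited, but your pilot lets you check.

Gate CD45.1 donors and calculate F = 100 × donors with no remaining violet dye / all donors, placing the boundary with host CD8 cells. For each node type, calculate D = mean F with ovalbumin − mean F with parental parasites. F can differ around fivefold while GFP stays level. If D is reproducibly positive, make it your endpoint.

Include both infections in the sham and ligation arms. Power the surgery-by-strain interaction, which tests whether ligation changes D, using the pilot's between-mouse variance in F and the smallest reduction you care about. Treat experiment as a block.

Do not normalise to inguinal nodes. They can be equally positive with little peripheral parasite DNA, so you could erase the signal.

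Finally, cells that divided elsewhere could recirculate and hide a local effect. Pilot an earlier harvest or an egress block after homing before fixing your numbers.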